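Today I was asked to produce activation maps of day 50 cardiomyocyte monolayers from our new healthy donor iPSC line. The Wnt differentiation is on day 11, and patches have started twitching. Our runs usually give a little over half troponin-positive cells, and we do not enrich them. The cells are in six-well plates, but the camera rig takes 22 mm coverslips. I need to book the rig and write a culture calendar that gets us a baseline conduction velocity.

I have two ages to choose, the age at dissociation and the age at recording, and the first is urgent. Moving the cells on day 40 would limit overgrowth on the coverslips. But after about day 20, unpurified cardiomyocytes can lose much of their ability to reconnect into an even sheet, and I cannot count on extra recovery to fix that. I might report a slow baseline that my own handling caused. They must move between days 12 and 18.

1. I will confirm coordinated beating and replate on day 15, leaving some wells undissociated as controls. I need to arrange a way to image those in their plate.
2. I will use about 5 minutes of TrypLE at 37°C, then seed onto Matrigel-coated coverslips in RPMI/B27 with 10 µM Y-27632.
3. The cells will stay there for 35 days. Conduction takes about a week to return, so I would never map before 10.
4. On day 50, I will pace at 60 and 100 bpm and require 1:1 capture with continuous wavefronts. Some faults show only at the faster rate, and good connexin 43 staining would not exclude them.
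5. At 100 bpm, I will take calcium traces from two equal regions at least 10 mm apart along the wave's path, align their first peaks and correlate them. My provisional pass mark is 0.8, calibrated against the controls because noise also lowers it.
6. I will compare velocity and maximum capture rate with the day 50 controls, then inspect pixelwise amplitude maps for connected branches rather than islands.

The timing comes from one laboratory, its mechanism is unknown, and our line is new. I will therefore also replate spare wells on days 14, 18 and 24 and map them all on day 50. Later batches will share one fixed replating day.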